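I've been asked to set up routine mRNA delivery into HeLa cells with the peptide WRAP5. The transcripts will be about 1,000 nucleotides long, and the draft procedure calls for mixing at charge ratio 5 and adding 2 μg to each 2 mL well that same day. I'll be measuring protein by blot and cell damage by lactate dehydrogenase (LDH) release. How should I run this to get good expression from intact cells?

The draft dose is the thing to change. Freshly mixed, 2 μg will release around 20% of the LDH or more, and 20% already counts as toxic. A strong band wouldn't reveal that damage. Fresh 1 μg is nontoxic, with expression that may be the same or lower, so I'll start there.

For mixing, I need 3 nmol (6.3 μg) of WRAP5 for each microgram of mRNA. I'll dilute them separately to equal volumes in 5% glucose, add the mRNA to the peptide and leave the tube for 30 minutes. A final 5 μg/mL of mRNA gives my 1 μg dose, and 10 μg/mL gives 2 μg.

The cells go into six-well plates 24 hours beforehand, at 220,000 per well. Each well gets 1,600 μL of serum-free DMEM and 200 μL of particles. I must keep serum away for four hours, as it cuts expression if present during uptake. Then I'll add 200 μL of fetal bovine serum and collect 20 hours later. With a 0.1% Triton well as my lysed control, percent toxicity is 100 × (treated − untreated) ÷ (lysed − untreated).

What if I need more protein? The higher dose causes very little leakage, and still expresses well, after 30 or 90 days stored mixed at 4 °C. Leaving it overnight won't do. Whether a month's wait gains anything over simply halving the dose is still open, so I'd want to see it directly.

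I'd put away two batches for 30 days and save the parent stocks, mRNA at −80 °C and peptide at 4 °C. Then I'd run each aged batch beside fresh 2 μg and fresh 1 μg, sharing a plate and a blot. A nontoxic result for fresh 2 μg would make aging unnecessary. Otherwise, I'd switch only if both aged batches were nontoxic and made more protein than fresh 1 μg.

Until I have such a result, the written procedure will say 1 μg, freshly mixed.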